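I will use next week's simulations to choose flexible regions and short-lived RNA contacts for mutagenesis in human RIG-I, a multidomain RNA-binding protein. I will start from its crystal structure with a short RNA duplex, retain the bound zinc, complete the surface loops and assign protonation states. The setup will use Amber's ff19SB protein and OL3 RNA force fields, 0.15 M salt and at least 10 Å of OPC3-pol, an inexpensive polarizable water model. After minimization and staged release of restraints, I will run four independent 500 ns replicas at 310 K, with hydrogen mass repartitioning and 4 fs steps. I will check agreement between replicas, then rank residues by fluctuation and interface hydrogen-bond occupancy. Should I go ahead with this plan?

Your rankings will depend on weak interactions that are close to breaking, so small energetic biases matter more than they would for simply keeping a protein folded.

The 4 fs step does not worry me much. Repartitioning hydrogen mass alters kinetics somewhat, but equilibrium populations do not depend on mass, and fluctuations and occupancies are equilibrium quantities. Sampling will be incomplete, since two microseconds in total can miss large domain rearrangements. Still, loops and contacts that exchange over nanoseconds will be visited many times, which is adequate for a shortlist. Your 10 Å of water is tight, but leaves at least 20 Å between periodic images initially, against a screening length of about 8 Å. That is tolerable while the complex stays compact.

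The water model is less reassuring. The ff19SB force field works best with OPC, and OPC3-pol is not interchangeable with it merely because both describe bulk water well. Your protein and RNA have fixed charges, whereas this water can increase its dipole near phosphates, lysines and arginines. Water can therefore gain extra stabilisation from binding a charged group, while the competing protein or RNA partner cannot. That could tilt the balance towards hydrated, separated contacts.

At 310 K, thermal energy is about 0.6 kcal/mol, so a bias of only 0.5 kcal/mol takes a contact from fifty percent occupancy to about thirty. RIG-I grips RNA and holds its domains together through many polar contacts, allowing such errors to add up. The risk is artificial loosening, or even local unfolding, that looks exactly like the flexible regions and short-lived contacts you want. All four replicas would share the bias, so their agreement would not expose it.

I would switch to ordinary OPC water with matching ion parameters, then run the rest as planned. I cannot be sure OPC3-pol would distort this complex, but I am fairly confident that its possible benefit is too small to justify staking your choice of mutants on it.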